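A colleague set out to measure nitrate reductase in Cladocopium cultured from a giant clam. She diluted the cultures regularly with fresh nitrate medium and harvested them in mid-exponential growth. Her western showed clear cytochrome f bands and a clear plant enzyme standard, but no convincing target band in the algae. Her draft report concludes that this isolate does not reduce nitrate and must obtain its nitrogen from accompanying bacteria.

The conclusion goes beyond the evidence. Well-supplied Symbiodiniaceae often give blank lanes while growing on nitrate. A very small enzyme pool may meet their needs, although that explanation is untested. Her controls argue against a general blot failure, but she has not sampled the condition in which the protein accumulates.

She should repeat the work with at least three cultures starved of nitrogen for four days, keeping samples from before and after starvation. Portions of each should receive 500 μM nitrate, 500 μM ammonium or no nitrogen, at roughly 150 μmol photons per square metre per second. Harvests at three and six hours need prompt processing, as the band can disappear within hours of nitrate removal. Both intervals may need adjusting for Cladocopium.

A reproducible rise at 110 kDa relative to cytochrome f, with its identity confirmed, would show that the isolate makes the enzyme. Transcripts cannot verify induction because they often stay flat. Any statement about actual nitrate use should await activity or isotope measurements.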